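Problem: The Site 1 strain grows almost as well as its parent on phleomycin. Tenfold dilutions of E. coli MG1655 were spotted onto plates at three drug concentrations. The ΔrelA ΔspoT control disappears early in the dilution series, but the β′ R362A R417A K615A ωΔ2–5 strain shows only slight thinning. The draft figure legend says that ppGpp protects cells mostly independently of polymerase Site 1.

Hold that conclusion, because this allele spares most of the guanine pocket and may still bind ppGpp. Its mild phenotype can hide a dominant role for the site. Remove base recognition with β′ K615A I619A D622A Q623A, leaving ω intact. Verify loss of binding by titrating purified elongation complexes against 0.1 µM radiolabeled ppGpp and spotting onto nitrocellulose, with wild type alongside. Then repeat the plates, expecting sensitivity close to that of ΔrelA ΔspoT. Consider other targets only for whatever gap remains.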